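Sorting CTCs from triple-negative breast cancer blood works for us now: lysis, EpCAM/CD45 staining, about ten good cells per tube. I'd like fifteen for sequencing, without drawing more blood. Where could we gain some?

Your best bet is the cells EpCAM misses, since triple-negative tumours often express it weakly.

1. Add EGFR and TROP2 antibodies in the EpCAM channel, using a bright fluorophore such as PE. Check background on healthy blood, and keep a viability dye.
2. Cut handling losses with one lysis and minimal washes, using BSA-coated, low-bind tubes and leaving about 100 µL over each pellet.
3. Some CTCs carry CD45, though the gain is uncertain. Exclude leukocytes with pooled CD3/CD14/CD16/CD19/CD20/CD56 instead, recording CD45 separately. CTCs can carry these too, so collect lineage-positive, EpCAM-positive events separately, and image for doublets.
4. Sort slowly to reduce aborts, run the tube nearly dry, then rinse it and sort the rinse.
5. Check that your scatter and singlet gates aren't excluding large cells or clusters.

Try the EGFR/TROP2 cocktail first on MDA-MB-231 spikes, then split patient samples. Fifteen is plausible but will vary by patient, so index sort and confirm the extra cells by copy number profile.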